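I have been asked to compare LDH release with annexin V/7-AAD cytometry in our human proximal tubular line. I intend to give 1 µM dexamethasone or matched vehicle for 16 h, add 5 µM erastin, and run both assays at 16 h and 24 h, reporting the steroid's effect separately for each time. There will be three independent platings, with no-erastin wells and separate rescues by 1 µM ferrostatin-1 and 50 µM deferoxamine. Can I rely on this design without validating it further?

Yes. Both assays are suitable measures of death, and comparing with vehicle at each harvest tells me the direction at that harvest. Rescue by each inhibitor will let me call the death ferroptosis.

The two harvests are what I must keep. Dexamethasone increases erastin killing at 16 h and reduces it at 24 h in at least one line of this kind. If I ran cytometry early and LDH late, I could blame the instruments for a real biological reversal. I will therefore compare assays only within the same time and plating, expressing LDH as a percentage of the total after lysis.

I do not need ferritin or glutathione measurements to back this up, since neither substitutes for measuring death. Nor does the design depend on my cells reversing. If they do not, I will add one harvest, earlier if I see protection alone and later in any other case, and describe the window I covered.

I will book the cytometer for both harvests and go ahead.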